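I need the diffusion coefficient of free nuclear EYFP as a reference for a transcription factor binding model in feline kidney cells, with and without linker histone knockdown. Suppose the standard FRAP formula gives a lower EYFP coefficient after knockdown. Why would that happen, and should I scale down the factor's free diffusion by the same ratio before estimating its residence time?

That ratio could carry an error straight into your residence times. For EYFP in these cells, the answer depends on the model. Recoveries that the instant-bleach formula puts about 1.5-fold apart can be simulated with one shared fast D and a small slow fraction in one condition.

A real slow pool of a few percent is one possible cause. Another is chromatin impeding all the molecules. Labs disagree on whether the pool is detectable, so test your own control and knockdown cells.

Above all, fit a simulation that includes your true bleach timing and each condition's nuclear shape. Start with one component and look for early and late residuals that recur in independent experiments. Run purified EYFP in viscous solution too, and correct the imaging or model if it misfits. If only nuclei misfit, add a second component, retaining it only if the pattern vanishes. Then compare fast D and slow fraction individually.

If one component suffices, use its simulated D as your reference. If you need two, the fit won't distinguish the causes, so calculate residence times with and without a general slowdown and report both.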